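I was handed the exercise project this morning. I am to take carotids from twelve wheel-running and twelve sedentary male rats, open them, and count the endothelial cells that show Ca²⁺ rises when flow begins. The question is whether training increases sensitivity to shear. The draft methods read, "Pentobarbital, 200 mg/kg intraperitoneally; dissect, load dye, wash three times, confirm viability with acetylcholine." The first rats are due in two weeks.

I need to know which bottle that first word refers to. Pentoject can leave almost no cells responding to flow, whereas Euthatal at the same dose leaves the response intact. Three washes will not help, because the suppression outlasts preparation. Nor will acetylcholine warn me, since most suppressed cells still respond to it. I could end up with two silent groups and conclude that training does nothing.

I will ask to use rising CO₂ at our approved fill rate, followed by femoral exsanguination to protect the neck. If we must keep the injection, I will first run a few spare rats with our exact product and a few with CO₂, and compare their flow responses. The brand difference rests on thin evidence and its cause is unproven, so I cannot clear a product by reading its label. I will still log the brand, manufacturer, batch and excipients.

Each artery will get 2–2.5 dyn/cm² without agonist, then 100 nM acetylcholine separately. I want nearly all control cells responding to flow before I touch a trained rat.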